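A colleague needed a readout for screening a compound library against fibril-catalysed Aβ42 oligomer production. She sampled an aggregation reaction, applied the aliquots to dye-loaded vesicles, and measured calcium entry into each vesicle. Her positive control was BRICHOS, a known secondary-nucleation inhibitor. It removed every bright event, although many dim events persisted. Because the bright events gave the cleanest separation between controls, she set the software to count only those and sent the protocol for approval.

An influx assay counts only oligomers that are still active, so preventing their formation and neutralising them afterwards look alike. A surface blocker should leave primary production intact, which makes the perfect control response a warning. If BRICHOS neutralises a bright primary population, this screen would follow the wrong pathway and discard useful compounds that reduce the dim events.

The threshold should be approved only after each population has an assigned origin. She should restore the dim events and follow both counts from early lag to plateau, comparing inhibited reactions at their own half-times. A secondary product should rise with fibril mass, dominate when about 2% seeds bypass the lag, and decline with a chemically unrelated secondary-nucleation inhibitor. A primary product should appear earlier, become scarce with seeding, and persist with that second inhibitor. She should also add BRICHOS to preformed aggregates and count each population to test for neutralisation.

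The screen should use whichever population consistently behaves as secondary, even if its control separation is poorer. For now, the origin of the bright events is unresolved.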